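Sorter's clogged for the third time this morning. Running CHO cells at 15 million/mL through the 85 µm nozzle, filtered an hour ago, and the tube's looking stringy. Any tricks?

Stringiness usually means DNA from dead cells is gluing everything together, so I'd add DNase, dilute and refilter.

1. Resuspend in calcium- and magnesium-free HBSS with 1% BSA, 25 mM HEPES, 1 to 5 mM MgCl2 and 100 µg/mL DNase I. Leave out EDTA, which inhibits the enzyme. Give it 15 minutes at room temperature.
2. Dilute to about 5 million/mL, keeping 25 to 50 µg/mL DNase in the buffer.
3. Pass through a 35 to 40 µm strainer immediately before loading. Run small aliquots at 4°C with gentle agitation, keeping the rest on ice.
4. Move to the 100 µm nozzle at about 20 psi if you can, since 85 µm is a little tight for CHO.

Before restarting, sonicate the nozzle if the manufacturer allows it, backflush the sample line, and run cleaning solution followed by water and sheath. Recheck the drop delay, because leftover debris can shift the breakoff.

If the strings disappear but you still see cell clusters under the microscope, that's adhesion, so wash into buffer with 2 to 5 mM EDTA instead. If viability is below about 80%, the DNA will keep coming, and you're better off harvesting a fresh, subconfluent flask with Accutase and spinning gently at 200 to 300 g.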